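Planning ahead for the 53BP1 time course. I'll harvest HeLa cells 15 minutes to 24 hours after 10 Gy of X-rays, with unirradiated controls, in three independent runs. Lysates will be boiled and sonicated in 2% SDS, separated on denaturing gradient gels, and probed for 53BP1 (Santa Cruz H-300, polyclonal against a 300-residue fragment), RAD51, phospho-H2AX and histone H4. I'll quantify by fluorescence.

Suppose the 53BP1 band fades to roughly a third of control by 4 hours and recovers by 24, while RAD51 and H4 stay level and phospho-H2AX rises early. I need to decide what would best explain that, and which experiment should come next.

53BP1 becomes heavily phosphorylated after irradiation, so a band that fades and returns raises the question of whether the antibody has temporarily lost its epitope. That would be a serious possibility with a monoclonal or a short-peptide antibody. H-300 is a polyclonal against 300 residues, however, and phosphorylation would have to block most of its binding across several epitopes to remove two-thirds of the signal. That is unlikely, and denaturation removes masking by binding partners.

Movement onto chromatin is also a poor explanation. Boiling and sonicating in 2% SDS solubilises chromatin proteins, and steady H4 supports even recovery. Steady RAD51 argues against general protein loss, while early phospho-H2AX confirms the damage response.

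The best explanation is a real, reversible fall in 53BP1 protein. Losing two-thirds in 4 hours requires a half-life of roughly 2.5 hours or less, even if synthesis stopped completely. Unless 53BP1 normally turns over that quickly, irradiation must be accelerating its degradation, with new synthesis restoring it by 24 hours.

Next, run a cycloheximide chase with and without 10 Gy, sampling at 0, 1, 2 and 4 hours, with parallel MG132 and vehicle arms. Keep the SDS lysis and three independent runs. Faster decay after irradiation, prevented by MG132, would support damage-induced, proteasome-dependent turnover. Equally rapid decay with and without irradiation would point to reduced synthesis, making 53BP1 mRNA and translation the next things to measure.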